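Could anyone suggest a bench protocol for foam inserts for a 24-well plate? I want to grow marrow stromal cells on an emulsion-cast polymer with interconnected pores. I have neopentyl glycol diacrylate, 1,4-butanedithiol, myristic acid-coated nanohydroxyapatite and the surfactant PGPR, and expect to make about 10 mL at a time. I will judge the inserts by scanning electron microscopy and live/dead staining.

What stands out is that you have two stabilizers, particles and PGPR, so it matters when they meet. Put the PGPR in just before your last water addition and you get a stable emulsion with connected pores. Tip it in at the beginning and you get no stable emulsion, or leave it to the end and the pores stay closed. Those two failures are only preliminary findings, and the reason for them is unresolved.

Mix your diacrylate and dithiol in a 90:10 molar ratio and split the blend between two tubes. One gets 1 wt% benzoyl peroxide, and the other gets 1 wt% trimethylaniline. Sieve your powder and disperse 8.5 wt% in each. The working recipe uses particles averaging 53 nm with 17–38 µmol/m² of coating.

For each tube, set out three portions of 1% w/v calcium chloride in water, together making 68.5% of the final volume. Shake in the first, then the second, in 25-second bursts. An adapted reciprocating saw on its slowest setting does the job.

Now comes the important part. Add 2.5 wt% PGPR, thinned with the same mass of dithiol, and shake in the third portion. Send both emulsions through a static mixer into your molds and give them a night at 37 °C.

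Expect modest openings. Dropping to 5% particles opens things further, but stem cells attach and survive less well, and going to 12% seals the pores.

Experience differs from lab to lab, so before filling plates, try PGPR first, before the last portion and last, without changing its amount, dilution or the shaking. Watch for layers, snap the cured pieces and look for windows. Do your staining on unwashed pieces if the eventual application rules out washing.

If nothing holds, look again at your coating and shaker. If everything that holds is sealed, try less powder or more PGPR and stain again. Otherwise, go with the easiest order that gives stable, open inserts and healthy cells.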